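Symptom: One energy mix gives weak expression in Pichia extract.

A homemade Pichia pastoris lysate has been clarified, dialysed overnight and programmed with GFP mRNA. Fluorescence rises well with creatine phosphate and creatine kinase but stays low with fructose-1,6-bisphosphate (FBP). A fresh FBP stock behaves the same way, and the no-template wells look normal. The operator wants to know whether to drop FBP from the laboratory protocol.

The usual response is to keep the brighter mix, but dialysis probably strips out small molecules that glycolysis needs to use FBP. Remake the lysate without dialysis or gel filtration before deciding. Dialyse one portion as a control, and test each source at 20 mM in both, with the same GFP template. In crude Pichia extract, FBP can overtake creatine phosphate by roughly twofold, although the evidence is thin and your own comparison should decide. Supplying NAD and phosphate does not appear to repair desalted extract, and extra NAD can depress yields in crude extract.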